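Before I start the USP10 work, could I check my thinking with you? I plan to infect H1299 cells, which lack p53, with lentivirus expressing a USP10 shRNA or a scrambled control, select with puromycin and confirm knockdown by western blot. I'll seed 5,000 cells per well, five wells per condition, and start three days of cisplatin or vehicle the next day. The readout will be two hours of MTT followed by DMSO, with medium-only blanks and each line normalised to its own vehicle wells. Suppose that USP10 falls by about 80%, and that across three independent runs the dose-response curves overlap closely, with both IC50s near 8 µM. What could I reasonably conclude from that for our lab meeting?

Both of your lines go through infection and selection, so I'm looking for what they don't share. One thing is the hairpin's own set of off-target genes, which a scrambled sequence cannot reproduce. To explain overlapping curves, however, those effects would have to oppose a real USP10 effect and match its size across the dose range. That coincidence is possible but unlikely, and off-target silencing would worry me much more if you had seen a shift.

Next I ask whether normalisation really cancels differences in growth or MTT reduction. A constant difference in signal per cell divides out. A large change in growth rate, or vehicle wells becoming overconfluent by day four, would not divide out fully. Still, two closely matching dose responses give me little reason to suspect a large hidden effect, and a look at the raw vehicle absorbances and cell density would cover this.

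Finally, the remaining fifth of the USP10 might be enough to do its job. That is plausible for an enzyme, so I would word the conclusion around the depletion you achieved.

At lab meeting, I would say that roughly 80% knockdown of USP10 did not detectably change cisplatin sensitivity in p53-null H1299 cells in a 72-hour MTT assay, with both IC50s near 8 µM across three runs. Show the curves, the blot and the IC50 ratio with its confidence interval. It is a sound negative result, although it doesn't address complete loss of USP10 or long-term clonogenic survival.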